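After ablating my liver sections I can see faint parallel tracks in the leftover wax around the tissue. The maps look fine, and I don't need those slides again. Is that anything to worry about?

No, that's normal. The raster runs past the tissue edge, and the laser marks the wax as it goes, leaving one track per line. With good maps and no further use for the slides, there's nothing to fix or repeat.

Those margins are actually handy, because they show what the wax and slide contribute to your signal. If the counts there are low compared with the liver, carry on with the same settings. Just mask those pixels out before calculating tissue averages, so they don't pull the values down.

For future runs, you can save some time by drawing the raster closer to the tissue, keeping a few spot widths of margin as a background check.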